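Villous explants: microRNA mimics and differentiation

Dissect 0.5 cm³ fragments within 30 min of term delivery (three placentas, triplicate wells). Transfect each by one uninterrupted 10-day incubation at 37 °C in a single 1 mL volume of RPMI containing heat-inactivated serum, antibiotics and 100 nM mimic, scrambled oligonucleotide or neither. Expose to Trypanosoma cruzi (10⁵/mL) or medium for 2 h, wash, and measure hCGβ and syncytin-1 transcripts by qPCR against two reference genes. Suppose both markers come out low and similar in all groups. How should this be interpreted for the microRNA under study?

A flat result is informative only if the explants could still respond when sampled, so the culture conditions need examining. A 0.5 cm³ fragment is roughly half a gram of metabolically active tissue, here kept in 1 mL of medium for ten days without a change. Standard RPMI supplies about 11 micromoles of glucose in that volume. Even at a conservative rough consumption of 1 to 2 micromoles per gram per hour, that would be gone within about a day. Lactate would meanwhile overwhelm the buffer, and the centre of a fragment about 8 mm across would be short of oxygen. Demand would have to be at least ten times lower for the medium to last.

Term explants normally lose much of their original syncytiotrophoblast in the first days and regenerate it from cytotrophoblasts if well fed. Starved, acidified tissue is unlikely to do so. Both hCGβ and syncytin-1 would therefore fall in every group, and a 2-hour parasite exposure would have little living trophoblast to stimulate. Reference genes cannot correct for this, because their signal would come from whichever cells or RNA remained.

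Poor uptake of an unassisted mimic into thick tissue could also hide an effect, but would not explain low markers in the untransfected controls. Those controls point to a problem shared by all wells.

The result most likely reflects dying explants and says nothing for or against a role of the microRNA in differentiation or the response to T. cruzi. The experiment should be repeated with fragments of roughly 10 to 30 mg in 1 to 2 mL, transfection for about 24 hours, and fresh medium every day or two. Histology, LDH release and hCG secretion should confirm viability, and repression of a known target should confirm delivery, before a null result is accepted.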